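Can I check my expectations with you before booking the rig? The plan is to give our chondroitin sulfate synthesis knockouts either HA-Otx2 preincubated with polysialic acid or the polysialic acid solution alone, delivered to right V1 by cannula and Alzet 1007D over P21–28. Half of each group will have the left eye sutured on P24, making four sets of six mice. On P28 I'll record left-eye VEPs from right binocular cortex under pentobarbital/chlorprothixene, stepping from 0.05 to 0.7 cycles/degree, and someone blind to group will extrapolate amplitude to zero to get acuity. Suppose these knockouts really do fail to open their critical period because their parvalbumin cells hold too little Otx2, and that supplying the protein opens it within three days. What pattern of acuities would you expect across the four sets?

Let me take the timing first. If infusion starts on P21 and opens the critical period within three days, the Otx2 mice will be plastic by about P24, just as you suture. That gives four days of deprivation, which is enough to weaken the closed eye's responses in a plastic cortex. You're recording opposite that eye, in the infused hemisphere, so you're looking in the right place. Its VEP should fade into noise at a lower spatial frequency, giving a lower intercept. The knockouts on polysialic acid alone should still have an unopened critical period, so the same suture should do little to them.

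Could a week of cannulation and infusion lower acuity or provoke plasticity by itself? All four sets get the same implant, carrier and flow of about 0.5 µl per hour, so any general cost is shared and cannot single out the sutured Otx2 mice. To obscure the result, injury would have to ruin the VEPs or open plasticity about as well as Otx2 does. Neither is likely with such a slow infusion and recordings away from the cannula track, and your two vehicle sets would reveal either one. The design already covers it.

Otx2 without suture shouldn't lower acuity, because both eyes still receive normal vision. It might advance maturation a little, so the comparison that matters is the effect of suture within each infusion, tested as the treatment-by-deprivation interaction.

I'd book the rig and expect three similar sets and one low one. Unsutured vehicle, sutured vehicle and unsutured Otx2 mice should sit near the knockouts' baseline, at a rough guess 0.4 to 0.5 cycles/degree. Only the sutured Otx2 mice should show a clear loss, to roughly 0.2 to 0.3 cycles/degree.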